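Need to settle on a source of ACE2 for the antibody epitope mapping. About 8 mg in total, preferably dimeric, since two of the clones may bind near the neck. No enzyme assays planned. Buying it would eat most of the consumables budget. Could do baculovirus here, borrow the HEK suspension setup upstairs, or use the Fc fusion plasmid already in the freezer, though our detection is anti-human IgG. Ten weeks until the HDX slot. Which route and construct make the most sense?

I'd borrow the HEK setup and transiently express the ectodomain with its neck and a T371W mutation, without Fc. For human ACE2, that means residues 18 to 740 behind a secretion signal, with a cleavable C-terminal His8 tag. The neck provides the main dimer interface, so the common construct ending at 615 is monomeric and could lack your two epitopes. HEK also gives mammalian glycans and avoids several weeks of virus production.

The mutation protects the tag. ACE2 is a carboxypeptidase and can trim off its own C-terminal His tag during culture, so it is secreted normally but binds nickel poorly. T371W obstructs the substrate pocket while preserving the dimer. Tag loss is a problem in insect cells and less certain in HEK, but you don't need activity.

Order the construct now, or subclone and mutate from your Fc plasmid if it reaches residue 740. Aim for a 30 to 50 mL pilot by week three, blotting the medium with anti-ACE2 and anti-His to check that the tag survives. With Expi293 cells, transfect at about 3 million cells/mL with 1 µg DNA per mL and harvest on day four or five. I'd budget on a few mg/L after purification and expect to need 2 to 3 L, letting the pilot set the volume. PEI keeps that affordable. Producing in weeks five and six leaves time for a repeat.

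Capture on a strip-resistant nickel resin, or exchange the buffer first, then polish on Superdex 200 in HEPES saline. Avoid EDTA, which removes the zinc. Check for a dimer of roughly 200 to 220 kDa by SEC-MALS or mass photometry, bearing in mind that it may dissociate on dilution, and confirm that every clone binds as well as it does to wild type. Send some pilot protein to the HDX facility early, because glycans and disulfides can leave coverage gaps around the neck. Ask about their requirements too, as 8 mg may be more than you need.

The Fc fusion is the best fallback if it includes the neck. It enforces dimerization and purifies easily, but your anti-human IgG will detect it, so you'd need directly labeled antibodies or an anti-Fab reagent. It also adds peptides to the HDX analysis unless you cleave it off. Choose baculovirus with the same His-tagged mutant if the HEK space falls through, starting by week three and planning on 1 to 2 L of Sf9 cells.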